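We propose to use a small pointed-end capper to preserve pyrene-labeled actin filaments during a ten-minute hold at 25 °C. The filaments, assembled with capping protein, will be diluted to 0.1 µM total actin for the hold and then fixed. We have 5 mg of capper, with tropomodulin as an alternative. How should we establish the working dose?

Review: Rapid loss from barbed ends would be the obvious concern, but capping protein covers those.

I paused over choosing one potency figure for an end that can both grow and shrink. Hindering a process in one direction can take a very different dose from hindering its reverse. Some cappers block pointed-end addition at roughly a hundredth or less of the concentration that slows loss, so depolymerization undersells them.

That mistake, however, requires carrying a shrinkage measurement over to growth. Your filaments will sit well below the pointed-end critical concentration of about 0.6 µM, so shrinkage is the very thing you need to prevent.

Use the ordinary dilution assay. Polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with a range of each capper, and dilute to 0.1 µM actin. Fit single exponentials, normalize to the capper-free rate, and choose the dose from that curve.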